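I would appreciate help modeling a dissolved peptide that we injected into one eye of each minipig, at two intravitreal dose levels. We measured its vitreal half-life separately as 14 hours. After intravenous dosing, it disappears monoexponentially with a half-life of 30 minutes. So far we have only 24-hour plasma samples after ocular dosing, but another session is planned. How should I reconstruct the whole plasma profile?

A quick calculation would put the peak near 2.5 hours, which could be most of a day too early. It assumes that peptide reaches blood immediately on leaving the vitreous, although an intervening stage can be almost as slow as vitreal loss itself.

Build two predictions. In one, vitreal outflow k1·A enters plasma directly. In the other, it crosses a transit pool B before joining the central amount C:

dA/dt = −k1·A

dB/dt = k1·A − k2·B

dC/dt = k2·B − ke·C

Put the whole dose in A. Hold k1 at 0.050 and ke at 1.39 per hour, and divide C by the intravenous volume for concentration. Explore k2 from one-third to three times k1. Equal rates give a peak near 21 hours.

Your single time point cannot establish timing, and reports of delay are few and conflicting. Check your peptide by sampling closely from the first hour through 42 hours, with a tail to 84. Confirm dose proportionality, fit one k2 across both doses, and compare the two models' shapes against the data.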